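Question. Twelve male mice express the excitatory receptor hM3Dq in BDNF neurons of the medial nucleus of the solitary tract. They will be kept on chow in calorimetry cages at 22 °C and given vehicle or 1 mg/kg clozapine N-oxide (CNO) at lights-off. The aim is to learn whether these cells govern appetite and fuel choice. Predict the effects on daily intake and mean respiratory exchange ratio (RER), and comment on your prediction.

Model answer. The design stimulates at one strength only, and measures outputs that depend on the animal's overall condition. A stronger stimulus can change the kind of response as well as its size. If it depresses the whole body, individual functions decline too, and each appears to be under specific control.

Here both intake and RER should fall markedly. However, a mouse that is cooling and spending little energy also eats little and relies on fat. Crediting the entire fall to appetite and fuel selection would therefore overstate the neurons' role in both.

In this population, the routine 1 mg/kg dose lowers expenditure and temperature, probably because intense activation pushes mice towards torpor. About 0.03 mg/kg reduces intake and RER without detectably changing either, though the threshold needs finding in each preparation. After three days of acclimation and three of baseline, compare vehicle with 0.03, 0.1, 0.3 and 1 mg/kg. Take body temperature before dosing and at 2 and 24 hours. Examine expenditure hourly, since a two-hour dip can vanish in a daily mean. Base the feeding and fuel claims on the lowest effective dose that spares both measures, and report the higher doses separately.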